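At a glance, I'd have called the sensor dead. A split luciferase that detects the damage signal poly(ADP-ribose) gives little light at customary peroxide doses, although the polymer is there. Possibly oxidation disrupts the readout. A matched sensor that can't bind the polymer is the recommended check. What I take from this is that a stimulus can act on the gauge as well as on the thing gauged.

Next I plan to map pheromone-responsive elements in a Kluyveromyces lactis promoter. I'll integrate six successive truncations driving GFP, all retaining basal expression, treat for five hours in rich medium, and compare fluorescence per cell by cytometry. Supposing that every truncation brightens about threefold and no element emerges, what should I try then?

My gauge is also exposed to the stimulus. Pheromone takes peroxide's place, and GFP accumulation that of light output. Sensitized S. cerevisiae accumulates three- to fourfold more reporter per cell under pheromone, independent of promoter, even with FAR1 deleted. I can only suspect this in K. lactis, but finer deletions might have me chasing a nonexistent element. Titrating pheromone or deleting STE12 wouldn't decide it, as the general boost depends on both.

My equivalent of the nonbinding sensor is GFP under two constitutive promoters at the same locus. I'll treat those and reporter-free cells alongside, subtract matched autofluorescence, and normalize to linear side scatter. If controls and truncations all drop to ratios near one, there's no detectable regulation to map. If mine stay clearly higher, I'll confirm by mRNA before cutting further.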